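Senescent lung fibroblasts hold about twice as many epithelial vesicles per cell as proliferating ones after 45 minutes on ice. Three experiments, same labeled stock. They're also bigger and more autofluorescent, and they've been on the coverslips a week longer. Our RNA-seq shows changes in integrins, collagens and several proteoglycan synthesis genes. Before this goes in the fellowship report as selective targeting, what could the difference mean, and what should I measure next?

My best bet is that bigger cells catch more vesicles. Senescent fibroblasts can easily cover twice the area, which would explain your result without any selectivity. Next likeliest is an extra week of deposited matrix trapping vesicles, followed by autofluorescence inflating the signal. A real increase in binding site density is possible, but the RNA-seq fits matrix changes just as well.

Start with your existing images. Outline the cells, subtract the signal from unlabeled cells of each type, and plot binding against cell area for each experiment. Count puncta too if you can, remembering that lipofuscin is also punctate. If both populations fall on one line, size is enough to explain it. If senescent cells sit higher at the same area, there is something more to pursue.

For the next run, induce senescence in flasks and replate both populations 24 to 48 hours before binding, at similar confluence. Add quiescent cells, using 0.2% serum for two to three days, to separate senescence from arrest. Use a far-red label if possible, include no-vesicle and dye-only controls, and take confocal stacks with membrane and fibronectin stains. If the excess follows fibrils or vanishes on replating, test decellularized coverslips for matrix binding. If senescent cells replate poorly, use quiescent cultures of the same age instead.

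Should a difference per area survive, run four or five vesicle doses, then test heparinase for heparan sulfate and blocking antibodies against integrins you've confirmed on the surface. Heparan sulfate may help or hinder attachment depending on the vesicles and cells, so check by digesting both populations, with imaging headroom for a several-fold rise. Selectivity is best shown in a mixed culture with one population marked. Liposomes or unrelated vesicles will reveal general stickiness, and a 37°C chase will show whether binding leads to uptake.

For the report, I'd write: "Senescent fibroblasts showed approximately twofold higher vesicle-associated fluorescence per cell after incubation on ice in three experiments. We are testing the contributions of cell size, autofluorescence, matrix and surface receptors."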